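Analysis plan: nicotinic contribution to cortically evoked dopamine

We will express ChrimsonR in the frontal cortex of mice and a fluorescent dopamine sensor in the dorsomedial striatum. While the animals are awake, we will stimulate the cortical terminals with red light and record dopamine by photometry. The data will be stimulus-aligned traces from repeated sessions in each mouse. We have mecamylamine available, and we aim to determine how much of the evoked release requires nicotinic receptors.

Dopamine evoked by optogenetic stimulation of corticostriatal terminals can survive systemic mecamylamine even when much of it depends on nicotinic receptors. This can happen at 10 mg/kg, a dose that strongly reduces visually evoked dopamine, and peripheral effects limit higher doses. Because an unchanged response after injection would settle nothing, our primary test will be infusion at the recording site.

**Acquisition**

1. Each mouse will receive an optofluid cannula, which carries an optical fiber and a drug channel to the same location.
2. We will prepare fresh mecamylamine at 2 µg/µL in sterile saline, filter it, and load a pump-mounted 10 µL gas-tight syringe.
3. Baseline will last about 7.5 minutes, with stimulation every 30 seconds. We will use 10 ms pulses of 625 nm light at 5.5 mW, singly and in 20 Hz trains of three and ten.
4. We will infuse at 0.06 µL/min and repeat the recording after about 10 minutes, when 0.6 µL has been delivered.
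5. Every mouse will undergo an identical saline session on another day, in counterbalanced order.

**Analysis**

We will measure peaks within two seconds of stimulation. Any z-scoring will use one mean and standard deviation across both recordings. Percent remaining will be 100 × post-infusion peak / baseline peak, compared between drug and saline within mice at each pulse number. Saline will estimate losses from rundown and fluid delivery.

**Interpretation**

We anticipate losing somewhat more than half of the response. Any remainder could reflect incomplete block, muscarinic signaling or cortical collaterals to the midbrain.

The infusate is about 10 mM and could also block NMDA receptors. Its specificity is not established, so we will check whether evoked acetylcholine survives infusion. These settings rest on limited evidence from one region and will be treated as starting values.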